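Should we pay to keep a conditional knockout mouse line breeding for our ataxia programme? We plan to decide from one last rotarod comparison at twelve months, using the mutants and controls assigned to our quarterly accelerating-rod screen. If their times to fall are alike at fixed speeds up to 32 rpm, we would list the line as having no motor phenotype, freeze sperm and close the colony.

The value of a pass depends on this ratio:

chance of matching controls if unaffected ÷ chance of matching controls if impaired.

When impaired animals also tend to match, the ratio approaches one, and passing says little about whether to close the colony.

Now consider how your data will arise. Every mouse will be a repeat visitor to the rod. In the Pgc1α SINE knockout line, such mice equal their equally practised controls across the whole fixed-speed range, despite a deficit that appears on an unfamiliar reversing rod. Neither high speeds nor balanced training therefore guarantees a small denominator.

To shrink it, add a task that impaired animals are less likely to pass. How many other lines share this pattern is an open question, but reversal is the place to begin. Run two trials per animal at 10 rpm, flipping direction at roughly 15-second intervals, for no more than 5 minutes each. Check for disagreement between tasks by repeating the quarterly protocol that same week.

Record any null alongside the screening history. Keep the colony until these trials are finished, and close it for lack of a rotarod phenotype only if the mutants pass them too.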